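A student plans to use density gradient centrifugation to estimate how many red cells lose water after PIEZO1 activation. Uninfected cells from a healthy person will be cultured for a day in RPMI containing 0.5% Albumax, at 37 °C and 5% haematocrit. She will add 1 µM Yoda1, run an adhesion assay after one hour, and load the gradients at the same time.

**1. Would an unchanged banding pattern show that Yoda1 cannot dehydrate these cells?**

No. Calcium and shape respond in minutes, but measurable water loss takes some 6 hours in this medium. The familiar 30-minute response belongs to saline with 2 mM calcium. Cells grow denser as they lose water, so her gradients come too soon.

**2. What should she add to the design?**

She needs gradients at 6 and 24 hours, each paired with cells given DMSO for equally long. She should also treat fresh, washed cells at 2.5% haematocrit with 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in buffered saline with 2 mM calcium. Denser cells there verify her stock and readout, though not drug availability in culture.

**3. Could a dense band at 24 hours explain altered adhesion at one hour?**

It cannot establish hydration at that earlier time, when slight water loss might also go unseen. She should keep the one-hour gradient for interpreting adhesion and use the late ones to count dehydrated cells.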